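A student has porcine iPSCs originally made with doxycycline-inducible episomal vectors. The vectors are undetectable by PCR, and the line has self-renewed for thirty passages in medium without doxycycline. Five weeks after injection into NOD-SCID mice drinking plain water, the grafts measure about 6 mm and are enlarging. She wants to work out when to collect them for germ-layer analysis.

The schedule follows from whatever sustains the graft. A tumor enlarges while it gains tissue faster than it loses it. If self-renewal requires induced reprogramming factors, removing doxycycline can reverse that balance even after engraftment. Such lines call for prolonged induction to build tissue, followed by only about a week of withdrawal.

Here, the cells have renewed themselves for thirty passages without the drug, and the vectors are undetectable. The grafts are also growing in mice that receive no inducer. There is therefore no induced support to remove, and no withdrawal-driven shrinkage to plan around. Growth and differentiation can proceed together, so the ordinary teratoma assay applies.

She should keep the mice on plain water, measure the tumors regularly and collect them at her protocol's usual size or time endpoint, or earlier if welfare requires. She should then fix and section the tissue and look for ectoderm, mesoderm and endoderm. Staining for βIII-tubulin, smooth muscle actin and SOX17 supports the histology, while a pig-specific marker confirms that the tissues came from her cells.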